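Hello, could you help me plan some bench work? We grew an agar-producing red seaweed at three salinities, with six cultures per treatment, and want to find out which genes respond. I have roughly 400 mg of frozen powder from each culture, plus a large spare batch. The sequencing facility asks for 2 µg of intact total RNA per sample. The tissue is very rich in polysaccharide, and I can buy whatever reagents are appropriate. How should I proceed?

RNA recovery from seaweed follows lineage more closely than polysaccharide content. Agar-producing reds have fewer interfering compounds than phenolic-rich browns, so the main threats appear to be RNases and lengthy handling. Although CTAB/LiCl looks like the cautious option, a quick guanidine and column extraction should give you four or more times as much, generally more intact. Skip specialist polysaccharide kits and phenol.

First, prepare 8 M guanidine hydrochloride containing 20 mM each of MES and EDTA. Vortex 150–200 mg of frozen spare powder in 0.5 mL for one minute, then centrifuge at room temperature for five minutes at 15,000 g.

Next, load the supernatant, mixed with equal absolute ethanol, onto a silica RNA column. Follow with 400 µL of 3 M sodium acetate and two 500 µL portions of 70% ethanol, spinning each loading at 8,000 g for one minute. After five minutes of drying at 13,000 g, elute in 20 µL of water and apply DNase.

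This advice rests on few species, so run it in triplicate. Move to your cultures once you reach 2 µg with 28S/18S at 1.0 or above.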